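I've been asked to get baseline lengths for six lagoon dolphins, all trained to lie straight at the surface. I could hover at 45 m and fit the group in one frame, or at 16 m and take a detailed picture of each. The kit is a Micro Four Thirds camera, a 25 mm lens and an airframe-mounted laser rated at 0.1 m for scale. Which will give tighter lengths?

Detail is appealing, but I'm multiplying two measurements, pixels and distance, and getting closer improves one at the expense of the other. A product's precision is governed mostly by whichever factor has the worse percentage error.

A couple of pixels is well under 1% of a dolphin at either height. Effective height error, with tilt and false readings off water, is probably 0.3–0.4 m, several times the rating. That makes about 2.2% down low and 0.8% up high. The prettier pictures would leave me a noisier baseline.

So I'll choose 45 m, expecting roughly two to three times better precision and similar mean accuracy. I'll calibrate the lens, correct for tilt and smooth spikes from the height log. Since that gain is approximate, I'll check bias and spread over a known floating target in separate hovers, and make sure I can still see each rostrum and fluke notch.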